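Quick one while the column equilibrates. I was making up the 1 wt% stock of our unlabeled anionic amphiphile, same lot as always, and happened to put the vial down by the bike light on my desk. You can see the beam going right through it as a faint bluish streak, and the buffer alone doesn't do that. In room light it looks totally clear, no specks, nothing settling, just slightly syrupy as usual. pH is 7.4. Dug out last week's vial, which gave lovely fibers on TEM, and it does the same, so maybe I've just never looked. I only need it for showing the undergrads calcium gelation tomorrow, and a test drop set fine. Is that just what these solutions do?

Yes, that's just what they do. You're seeing the Tyndall effect: the nanofibers scatter light far more than buffer does, and they scatter blue more strongly than red. A faint streak in a clear, slightly syrupy solution is what you'd expect at 1 wt%, and last week's good vial doing the same backs that up.

Your test drop set, so use the stock as it is. Keep it capped in the fridge overnight and let it reach room temperature before the demonstration.

Take the bike light along, too. With the room dimmed and a vial of buffer beside the stock, it's a lovely way to show the undergrads that the fibers are already there before the calcium links them into a gel.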